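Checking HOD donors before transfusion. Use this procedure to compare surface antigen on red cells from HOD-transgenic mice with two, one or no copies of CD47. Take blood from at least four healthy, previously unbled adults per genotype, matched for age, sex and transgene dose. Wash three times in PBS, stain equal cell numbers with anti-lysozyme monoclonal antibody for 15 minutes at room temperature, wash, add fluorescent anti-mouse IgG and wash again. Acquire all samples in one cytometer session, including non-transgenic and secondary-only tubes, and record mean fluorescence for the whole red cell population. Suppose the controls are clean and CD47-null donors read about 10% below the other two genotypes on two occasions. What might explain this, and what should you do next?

Extra reticulocytes could shift a whole-population mean, but they make up only a few percent of red cells in healthy, unbled adults. Even if they carried no antigen, they would need to rise by roughly ten percentage points to explain this gap, implying a marked regenerative response that is not expected in these donors. With clean controls and matched transgene dose, the likely explanation is slightly less accessible antigen per CD47-null cell, perhaps through altered membrane organisation. Check the gap against the spread between individual mice, record it as a reduction of about 10%, and proceed with transfusion, noting the difference when interpreting any similarly small effect in recipients.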